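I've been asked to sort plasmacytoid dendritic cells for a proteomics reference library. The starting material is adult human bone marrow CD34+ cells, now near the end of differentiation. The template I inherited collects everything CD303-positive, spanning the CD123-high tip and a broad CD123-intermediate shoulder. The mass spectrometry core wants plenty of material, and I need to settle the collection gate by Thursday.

First I'll treat an aliquot with human IgG plus commercial Fc blocker, then stain it beside a normally prepared one. That shoulder could just be holding antibody, probably on CD64, and would fill my library with the wrong cells' proteins. Standard blocking can miss this, and leaving out the antibody tells me nothing about where it sticks.

If the shoulder loses CD303 while the tip keeps it, I'll collect only the tip. The limited evidence comes from cord blood, so any surviving shoulder signal in marrow needs a CLEC4C mRNA check.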